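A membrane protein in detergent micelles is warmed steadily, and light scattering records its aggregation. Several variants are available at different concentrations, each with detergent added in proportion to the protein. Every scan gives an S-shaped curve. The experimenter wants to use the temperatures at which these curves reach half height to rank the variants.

Scattering grows as partly unfolded molecules collide and stick. Its midpoint, Tm, therefore depends on protein concentration P, detergent concentration D and heating rate v. Near a reference condition,

ΔTm ≈ α ln(P/P0) + β ln(D/D0) + γ(v − v0).

At constant detergent and rate, the slope against ln P is α, typically negative. At constant D/P, it is α + β. Matching ratios would suffice only if these terms cancelled. Instead, the sum can be positive: added detergent apparently outweighs added protein, even with a large surplus of micelles. One series cannot determine both slopes, which leads to this procedure.

1. Record P, D and their molar ratio. For LDAO, 1% is about 43 mM.
2. Vary protein about fivefold at constant detergent to find α. Vary both about eightfold at constant ratio to find α + β. Be prepared for opposite trends.
3. Check unheated samples for oligomers and measure their circular dichroism, since equal ratios do not guarantee equal folding.
4. Scan both series at several rates from 0.5 to 5°C/min, reading 340 nm against detergent-matched blanks. Faster ramps leave less time to aggregate and tend to raise Tm.
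5. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], with baseline A0, amplitude ΔA and width w. Assign no midpoint to an absent transition.
6. Plot Tm against concentration and rate. Select a low protein concentration with good folding, a finished transition and linear trends. Try 5 µM, 1% LDAO and 1°C/min first.
7. Rank variants with all three settings identical, using independent refoldings.
8. Run parallel circular dichroism melts at 215 nm. Their midpoints may lie several degrees higher, and neither measurement gives equilibrium stability if aggregation is irreversible.

The expected signs rest on a single β-barrel in one detergent. Step 2 tests them for your system, which matters especially for helical proteins, bilayers or denaturing detergents.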